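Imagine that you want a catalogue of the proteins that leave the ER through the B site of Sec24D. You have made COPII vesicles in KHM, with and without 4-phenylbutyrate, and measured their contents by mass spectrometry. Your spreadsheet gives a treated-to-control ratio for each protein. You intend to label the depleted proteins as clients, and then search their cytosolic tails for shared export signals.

The B site recognizes carboxylates, and acetate is a carboxylate. It binds the same arginines as export signals and your drug, and KHM supplies about 110 mM of it. Your untreated sample may therefore be partly inhibited already, while the drug has to compete for entry. Real clients could show little change, land on your negative list and spoil the motif search.

So before you classify anything, make the vesicles again in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Give the membranes their last wash in that buffer, move the coat proteins into chloride, and balance the sodium drug with NaCl. Include Sec24D L750W to show complete blockade. Because blockade also lowers vesicle yield, divide every ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, provided that they move together.

How many clients would acetate have hidden? We cannot say, because its effect on budding has not been quantified. You can find out by testing both anions at equal ionic strength, each with and without drug.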